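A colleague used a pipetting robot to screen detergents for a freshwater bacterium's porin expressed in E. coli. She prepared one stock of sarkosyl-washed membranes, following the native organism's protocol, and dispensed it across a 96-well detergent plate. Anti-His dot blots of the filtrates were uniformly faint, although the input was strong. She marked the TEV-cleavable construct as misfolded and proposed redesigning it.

Repeat the plate with untreated total membranes beside the washed stock. Every well inherited the same sarkosyl exposure, which can block later extraction of a porin from E. coli regardless of success in its native organism. Uniform failure therefore cannot diagnose misfolding.

Include 1% SB3-14 and 5% Elugent, and spot equivalent amounts of filtrate, retained material and sarkosyl wash. Support for this effect is slim, so the paired wells should determine whether sarkosyl goes. Then rank hits by tag cleavage as well as signal, since TEV can be inactive in SB3-14.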